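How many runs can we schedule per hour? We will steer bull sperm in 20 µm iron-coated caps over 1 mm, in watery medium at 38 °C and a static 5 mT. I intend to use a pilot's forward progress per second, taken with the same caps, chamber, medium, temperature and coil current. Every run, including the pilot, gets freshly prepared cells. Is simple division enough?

Fading motility over the session needn't concern you, since each run starts with fresh cells.

Borrowing a speed from a pilot goes wrong when the swimmer is later restrained differently, because its propulsion responds to the restraint. Field-free figures understate the guided speed of capped sperm by about 40%, probably because steering limits yaw and reshapes the beat.

Your pilot runs at the working coil current, however, so it already contains that gain. Measuring forward progress also takes care of any helical paths. Divide 1 mm by the pilot speed with no correction, add your loading time, and fill the hour accordingly.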